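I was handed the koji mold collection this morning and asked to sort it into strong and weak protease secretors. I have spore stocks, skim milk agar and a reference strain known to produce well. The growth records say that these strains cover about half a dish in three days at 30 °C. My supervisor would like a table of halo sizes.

Half a dish in three days worries me. If hyphae advance as quickly as the milk clears, the halo will lie under the colony, and I will call a good secretor weak. Could I look on day 2? There might be hardly any enzyme yet.

What I need is a colony that has made its enzyme and then stands still. The cold room should give me that, because protease continues to diffuse and digest slowly after growth has stopped.

I will therefore book ten days: three at 30 °C, followed by seven at 4 °C in a closed box to prevent drying. Every strain gets replicate spots of about 1,000 conidia on matching nitrate-free plates. I will ink the colony borders at transfer. At the end, my table will give colony diameter, clearing diameter and half their difference.

Support for this exact schedule is slim, so I want a pilot first. Do the borders stay put, does the reference clear beyond them, and does sterile agar stay white? Even then, my categories will be rough, and any that matter will need a supernatant assay.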